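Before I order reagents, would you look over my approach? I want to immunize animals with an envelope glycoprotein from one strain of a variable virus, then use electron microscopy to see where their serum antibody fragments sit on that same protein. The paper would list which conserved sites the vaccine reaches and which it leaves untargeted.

Order a stable, related glycoprotein that shares those sites too. In rabbits given the HIV-1 trimer AMC011, the vaccine protein misses gp41-subunit antibodies that its relative AMC009 reveals. Should your system behave likewise, your untargeted list would be too long.

Rerun every serum behind a negative claim on both the relative and the original, with equal fragment input and particle counts. If only the relative adds sites, use both throughout. If the repeat adds sites, try replicates or more particles first. Otherwise, keep the original. Title your final list "not detected with these probes."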